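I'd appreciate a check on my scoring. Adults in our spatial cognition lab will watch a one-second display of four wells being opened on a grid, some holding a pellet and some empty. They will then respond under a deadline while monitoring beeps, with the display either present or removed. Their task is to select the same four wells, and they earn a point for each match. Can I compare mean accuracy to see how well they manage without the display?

Yes, compare the means. Averages mislead when people are supposed to pick only the rewarded locations, because hiding the display leads a minority to repeat everything, failures too. Their errors then pass for forgetting even though they retained every location.

Your participants are asked to match all four wells, so selecting a demonstrated empty well is correct. Someone who copies everything gets the full score they deserve. Calculate each person's proportion of wells matched, average within each condition, and report the difference with its confidence interval.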